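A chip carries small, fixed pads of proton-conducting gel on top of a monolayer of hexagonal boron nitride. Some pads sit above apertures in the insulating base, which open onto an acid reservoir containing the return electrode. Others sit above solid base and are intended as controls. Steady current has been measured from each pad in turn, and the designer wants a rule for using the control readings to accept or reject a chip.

Each control reads I = I₀ + V(Gleak + Gwrinkle), where I₀ is background, V is the driving voltage, and the conductances describe two parallel paths. The second runs through the crystal and along a wrinkle's cavity, probably water-filled, to any aperture. Current alone cannot separate them, so a sound chip could fail.

Image the mounted crystal by atomic force microscopy and trace ridges from every pad, including towards neighbouring apertures. Take I₀ from pads on flat crystal, and suspect leakage where excess current has no connecting ridge. Wrinkle conduction is thinly documented, so compare connected and unconnected pads yourself.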